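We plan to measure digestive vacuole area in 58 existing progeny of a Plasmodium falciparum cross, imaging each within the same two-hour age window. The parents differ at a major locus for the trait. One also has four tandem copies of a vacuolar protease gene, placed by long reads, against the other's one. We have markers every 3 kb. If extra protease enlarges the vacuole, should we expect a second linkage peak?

Parasite age is the usual worry with vacuole measurements, but your narrow window takes care of that. What concerns me is that you are using ancestry to stand for a quantity that can change on its own. Tandem repeats can gain or lose units while the DNA on either side stays the same, so a marker can name the right parent and still imply the wrong dose.

Your scan treats every clone with the amplified parent's flanks alike, although some may have only one or two protease copies. Such losses can be extensive within a single parasite cross, though nobody can yet say how typical that is. They would pull the two marker classes together, so you could see no second peak even if protease dosage matters. Neither close markers nor a confirmed location prevents this.

Count copies in all 58 clones, preferably from the cultures you image, by dividing mean deduplicated read depth over the repeat unit by depth over single-copy flanks. Plot the counts by haplotype to see how much contrast survives. Then regress vacuole area on copies, major-locus genotype and their interaction, and report the dosage slope with its confidence interval in each background.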